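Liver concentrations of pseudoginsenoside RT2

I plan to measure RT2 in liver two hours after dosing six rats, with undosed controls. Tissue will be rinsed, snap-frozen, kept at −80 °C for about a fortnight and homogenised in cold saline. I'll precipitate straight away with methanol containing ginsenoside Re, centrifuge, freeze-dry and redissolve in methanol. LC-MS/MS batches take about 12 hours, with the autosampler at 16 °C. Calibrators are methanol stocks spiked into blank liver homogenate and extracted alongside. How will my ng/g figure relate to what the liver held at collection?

Your calibrators join the process at the homogenate stage, so they share the extraction with the samples but miss the collection, the fortnight in the freezer and the thaw. Any RT2 lost during those steps would go uncorrected and make your figure low. The question is whether this molecule has a plausible way to disappear under those conditions.

RT2 is a triterpene glycoside, without the ester, thiol or catechol groups that often make analytes fragile in tissue. Its main route of breakdown is loss of sugars, which generally takes strong acid, heat or suitable glycosidases, such as those of gut bacteria. Liver enzymes could act on it given time and warmth, but snap-freezing stops them, and two weeks at −80 °C allows negligible reaction. They get only a few minutes in cold saline, with their cofactors diluted, before methanol precipitates them. That is very little opportunity to remove a meaningful fraction.

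The 12 hours at 16 °C are similarly undemanding. By then RT2 and Re are in methanol, essentially free of active enzyme, and both should keep well in capped vials. The extracted calibrators also sit in the same autosampler. Degradation is therefore unlikely to shift the result by anything approaching the differences between rats.

Your ng/g figure should be a good estimate of the RT2 in the liver at collection, within ordinary assay error of roughly 15%. Spiking the calibrators into liver homogenate accounts for extraction recovery and typical ion suppression. Multiply the homogenate concentration by the total homogenate volume and divide by the wet tissue mass, so that 1 g made up to 5 mL and reading 100 ng/mL gives 500 ng/g. Report this as total parent RT2 per gram of wet liver at two hours. The undosed controls should have no quantifiable RT2.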